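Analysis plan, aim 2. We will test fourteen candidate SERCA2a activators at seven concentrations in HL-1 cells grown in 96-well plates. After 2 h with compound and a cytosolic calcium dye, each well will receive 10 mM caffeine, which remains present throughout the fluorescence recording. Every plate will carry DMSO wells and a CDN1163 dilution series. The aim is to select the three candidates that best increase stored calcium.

CDN1163 raises the caffeine peak but can also stretch half-decay from seconds to nearly a minute, possibly by slowing Na⁺/Ca²⁺ exchange. Because this may inflate its peak, it will confirm plate responsiveness without defining 100%.

We will score wells as 100 × ΔF / mean same-plate DMSO ΔF, where ΔF is peak minus baseline. In every well, we will also time the fall from peak to baseline + ΔF/2. Doses exceeding twice the DMSO time will be flagged and left unranked. This cutoff is unvalidated, so we will check it against replicate variability.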